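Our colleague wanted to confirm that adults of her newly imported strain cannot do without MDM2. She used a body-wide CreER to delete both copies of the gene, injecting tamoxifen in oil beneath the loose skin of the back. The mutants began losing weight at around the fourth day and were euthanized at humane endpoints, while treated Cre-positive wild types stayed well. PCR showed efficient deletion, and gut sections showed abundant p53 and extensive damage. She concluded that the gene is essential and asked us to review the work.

Her conclusion is sound. Gut damage soon after induction does deserve a look at the dosing record whenever an allele unleashes p53. If tamoxifen in oil has gone into the peritoneal cavity, it can injure the sensitized intestine and make a tolerable mutation, such as E3-dead MDM2, seem fatal. Healthy controls do not exclude that possibility, and the remedy is to try equal doses subcutaneously.

Her injections were already subcutaneous, so no oil bolus was placed among the intestines. The ordinary comparison therefore applies. The treated Cre-positive controls account for tamoxifen and Cre activity, the PCR establishes that the gene was removed, and the p53 staining fits the expected cause of injury. Rapid decline is also what complete Mdm2 loss should produce by either route.

We recommended that she report the gene as essential in these adults, stating the route, doses and endpoint criteria. An additional cohort to compare injection sites would use more animals without changing the answer.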